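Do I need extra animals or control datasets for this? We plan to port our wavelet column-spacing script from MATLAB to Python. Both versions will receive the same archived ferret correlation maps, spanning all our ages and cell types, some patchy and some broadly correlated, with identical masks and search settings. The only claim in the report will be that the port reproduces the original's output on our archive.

Best answer: Broadly correlated maps would normally make me pause. A wavelength search picks a value whether or not anything repeats, and on a flat map it probably picks up the mask's outline. Anyone calling that value a column spacing should first compare it with the fit to a uniform map.

Your claim, though, is only that two programs agree. Some outputs may well reflect the mask, but both programs get the same mask, and a faithful port must reproduce those outputs too. Their biological meaning cannot change your verdict.

You need no further animals or controls. Set a numerical tolerance in advance, run both versions over the archive, and compare the local wavelengths map by map. Investigate any mismatch as a difference between the implementations.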